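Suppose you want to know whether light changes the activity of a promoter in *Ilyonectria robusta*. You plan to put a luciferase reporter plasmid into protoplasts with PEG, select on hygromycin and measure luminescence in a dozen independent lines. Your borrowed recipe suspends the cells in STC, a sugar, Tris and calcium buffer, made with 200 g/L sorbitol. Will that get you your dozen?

Expect almost none, and sucrose would leave you just as short. Put 200 g/L mannitol in the STC, make your 40% PEG4000 in that buffer, and recover the cells in mannitol medium. You should then see roughly 10–40 transformants per 10 µg of plasmid. In your report, you can safely say that mannitol outperforms sorbitol in this species, probably through some property of the sugar itself, since their molarities match. Writing that it shields cells from PEG would turn a guess into a finding. So weigh out mannitol for both solutions.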